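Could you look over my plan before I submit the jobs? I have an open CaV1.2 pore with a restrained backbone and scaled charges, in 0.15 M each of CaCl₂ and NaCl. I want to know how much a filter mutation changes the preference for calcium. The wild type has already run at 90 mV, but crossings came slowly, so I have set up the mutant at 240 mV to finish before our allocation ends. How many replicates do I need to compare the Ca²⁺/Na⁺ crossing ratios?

Run the mutant at the same effective voltage as the wild type, confirming that both are about 100 mV or less with V = fELz (charge-scaling factor × input field × box height). In simulations like yours, a calcium preference of tens to one can vanish by 200 mV, so even a harmless mutation could look devastating. Replicates cannot remove that bias. Spend the allocation on tens of microseconds per construct at low voltage, and report confidence intervals, because sodium crossings may be very few. Report any 240 mV runs separately.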